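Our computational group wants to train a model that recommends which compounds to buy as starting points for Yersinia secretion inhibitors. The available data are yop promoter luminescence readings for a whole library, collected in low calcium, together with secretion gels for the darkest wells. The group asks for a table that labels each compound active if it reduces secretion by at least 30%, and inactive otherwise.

Nearly every inactive label would rest on a promoter reading alone, because only dark wells went on to gels.

Suppose a compound blocks a fraction x of secretion. Light responds through feedback, so relative luminescence is some function f(x). This function appears to stay near 1 for x between 0.3 and 0.5, and to fall when x reaches roughly 0.7. If f(0.4) equals f(0), no cutoff separates them, and qPCR fares no better. The model would learn that modest inhibitors are inactive.

An exported enzyme avoids that flat region. Within the linear range, its absorbance signal is A = A_null + (1 − x)(A_vehicle − A_null), where null denotes a secretion-null mutant. Rearranging gives:

x = 1 − (A − A_null)/(A_vehicle − A_null)

The labels therefore require this measurement across the entire library.

1. Plot both readouts against secretion gels for titrations of known inhibitors, including a partial one. This checks the shape of f, for which evidence is sparse.
2. Grow a YopM–β-lactamase strain at 26 °C in low calcium. Incubate 25 µl portions in 384-well plates with about 50 µM compound for two hours at 37 °C. Spin, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes.
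3. Compute x, allowing for cell density. Use replicate noise to choose a cutoff that detects about 0.3, whatever the luminescence shows.
4. Remove toxic compounds and β-lactamase inhibitors. Confirm the rest on gels of native effectors and translocators.
5. Retest hits that reduce expression in high calcium at 37 °C, where feedback is off, using an lcrF deletion to demonstrate room to fall. Reduction only in low calcium suggests feedback. Reduction in both suggests altered expression, so examine unrelated genes and virulence plasmid copy number.
6. Assess translocation and toxicity in host cells. Tell the modellers that compounds affecting only translocation will remain unrecognised without a cell-based screen.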